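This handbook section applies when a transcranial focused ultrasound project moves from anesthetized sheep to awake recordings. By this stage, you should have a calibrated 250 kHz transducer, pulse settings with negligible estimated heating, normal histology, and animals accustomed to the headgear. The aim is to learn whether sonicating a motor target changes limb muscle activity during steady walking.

Heating estimates and histology come from asking whether tissue is harmed, so they cannot show what an awake sheep tolerates. Most animals may shake their heads or startle at the original intensity, even after acclimation.

1. Multiply free-water pulse-average intensity by about 0.26 to estimate the brain dose. The scalp receives the beam before this attenuation, which might explain the reactions.
2. Give each sheep about ten seconds of suppressive pulsing or five excitatory bursts. Test the schemes separately, because tolerance can differ.
3. After any reaction, lower the intensity and retest until the animal stays undisturbed, since movement contaminates recordings. Expect about a third of the original, roughly 5 W/cm² in situ, and occasionally a tenth. These estimates rest on limited evidence, so test everyone.
4. Record each final intensity and match it off target, so that exposure is comparable. Randomize these sessions with on-target and no-ultrasound sessions, filming to exclude unrelated movement.
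5. Confirm efficacy with bilateral electromyography, because tolerance does not guarantee an effect. Suppression appears as a reversible contralateral decrease of several percent, absent in controls.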